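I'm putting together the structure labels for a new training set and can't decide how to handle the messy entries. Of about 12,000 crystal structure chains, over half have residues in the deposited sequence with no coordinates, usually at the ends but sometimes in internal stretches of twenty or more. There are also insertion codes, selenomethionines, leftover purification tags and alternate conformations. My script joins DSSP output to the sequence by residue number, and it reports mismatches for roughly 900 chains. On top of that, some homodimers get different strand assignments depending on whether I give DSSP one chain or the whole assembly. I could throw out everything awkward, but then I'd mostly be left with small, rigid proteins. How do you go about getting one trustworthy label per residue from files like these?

I'd keep nearly all of them, index everything by position in the full deposited sequence, and mask the residues you can't label. Joining on author residue numbers probably explains most of your 900 mismatches, since those numbers can skip or repeat with insertion codes.

Work from mmCIF files, where `_pdbx_poly_seq_scheme` maps every sequence position, observed or not, to its author number and insertion code. Run DSSP 4 with mmCIF output and join on `label_asym_id` and `label_seq_id`. With classic output, map through chain, number and insertion code together. Then assert that the amino acids agree at every labelled position.

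Keep missing residues in the input, but exclude them from the loss and scoring. Calling them coil invents labels, while deleting them creates false neighbours. I'd also mask one or two residues beside internal gaps, where DSSP lacks context. If you want to predict disorder, make missingness a separate target.

Treat selenomethionine as methionine and other modified residues as their parents, checking that your parser doesn't drop them as HETATM records. For alternate conformations, keep one consistent conformer with the highest occupancy. Trim tags using `_struct_ref_seq_dif` or the SIFTS mapping to UniProt, and do so before building profiles.

The homodimer differences are real, because strands can pair across an interface. Run DSSP on the biological assembly, which may differ from the asymmetric unit, and take the most complete copy of the chain. Isolated chains are better only if you specifically want intrachain hydrogen bonding.

Store all eight states and reduce them at training time, usually with H, G and I as helix, E and B as strand, and the rest as coil, including DSSP 4's additional P state. Finally, inspect twenty awkward chains in a viewer, and drop only those that still fail the identity check or have fewer than about 30 observed residues, logging the reason for each.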